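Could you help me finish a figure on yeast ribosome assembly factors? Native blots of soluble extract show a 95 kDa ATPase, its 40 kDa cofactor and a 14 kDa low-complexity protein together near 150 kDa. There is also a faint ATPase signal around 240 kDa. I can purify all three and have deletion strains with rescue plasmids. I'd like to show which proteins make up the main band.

Make migration standards before drawing anything. Although the masses total 149 kDa, the small protein may be disordered. It could move the real trio toward 240 kDa while appearing at 150 kDa as an independent oligomer.

1. Consider every free subunit, self-oligomer, pair and trio.
2. Titrate each pure protein on native and SDS gels. Native rungs that merge in SDS point to oligomers.
3. Put most of your effort into assembling the pairs and trio. Verify their composition, keep them cold and load them next to extract.
4. Probe uncropped lanes with all three antibodies. If the trio runs high and the ATPase–cofactor pair matches your band, favor the pair.
5. See whether the small protein remains at 150 kDa without the ATPase, and check rescue strains for overexpression.
6. Test which band accompanies co-precipitation across those strains.

Show contacts only where position and binding agree, and mark inferred assignments. Experience elsewhere is mixed, so let these controls establish whether your proteins behave this way.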